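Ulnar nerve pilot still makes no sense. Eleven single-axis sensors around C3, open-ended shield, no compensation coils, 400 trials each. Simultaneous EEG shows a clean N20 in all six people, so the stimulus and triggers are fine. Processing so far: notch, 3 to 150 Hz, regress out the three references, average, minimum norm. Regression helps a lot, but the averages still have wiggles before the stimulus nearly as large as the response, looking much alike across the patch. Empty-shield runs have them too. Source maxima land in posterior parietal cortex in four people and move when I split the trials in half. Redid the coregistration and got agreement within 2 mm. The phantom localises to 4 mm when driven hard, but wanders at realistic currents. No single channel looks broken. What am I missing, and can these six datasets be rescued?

Rescue is plausible, and I'd try homogeneous field correction (HFC) first. The empty-shield wiggles and weak phantom point to residual interference, which minimum norm is fitting as brain activity. References miss interference that differs in direction or phase at the scalp sensors. HFC may halve sensor amplitudes on a small patch, yet remove proportionally more noise.

1. After regression, apply first-order HFC. Stack the sensors' unit orientations into an 11 × 3 matrix N, and multiply both data and lead fields by I − N pinv(N).
2. Whiten at rank 8 with a full, regularised noise covariance from unaveraged baselines, say 200 to 100 ms before the stimulus. A diagonal covariance ignores the shared noise.
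3. Compare identical trials with and without HFC, using SNR = |peak mean − baseline mean| / baseline standard deviation and a 3 ms peak window. Keep it if SNR improves across people and maxima are anatomically plausible. It can hurt when nearly parallel sensors sample only one lobe.
4. If wiggles persist, compare empty-shield spectra and reference coherence after regression. Narrow peaks suggest vibration or equipment. If coherence remains, regress in frequency bands or with time lags, filtering all channels identically. Alternatively, project the first one or two empty-shield principal components out of data and lead fields.
5. Tune this on the weak phantom, freeze the settings, then fit one dipole at each person's EEG N20 latency. Look for quiet baselines and split halves agreeing within about 10 mm.

If fits are stable but still posterior, check that the patch captures both field lobes. If they keep wandering, report sensor-level latencies where reproducible and drop localisation.

For new recordings, move the head deeper into the shield, isolate it from vibration, widen the patch and collect about 1,000 trials with jittered intervals.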